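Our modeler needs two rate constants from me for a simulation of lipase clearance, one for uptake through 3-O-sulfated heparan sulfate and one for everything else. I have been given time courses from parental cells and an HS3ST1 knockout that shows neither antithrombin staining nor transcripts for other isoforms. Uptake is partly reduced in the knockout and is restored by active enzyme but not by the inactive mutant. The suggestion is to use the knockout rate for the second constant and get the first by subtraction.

The subtraction is easy, but what does it isolate? Parental rate minus knockout rate gives the net HS3ST1-dependent contribution, and the rescue supports that reading. Calling the rest independent of 3-O-sulfate would require the knockout to have none left.

I cannot get that from these controls. Some 3-O-sulfated motifs are invisible to antithrombin and can persist without detectable transcripts. They might amount to well over half of the original pool, though there is too little evidence to borrow a correction factor. If the lipase uses them, our simulation would overpredict clearance whenever someone switches 3-O-sulfation off.

So I will name the constants "HS3ST1-dependent uptake" and "remaining uptake, mechanism unresolved." For any prediction about losing all 3-O-sulfation, I will ask the modeler to vary the susceptible share of the second constant from zero to one.

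Heparinase treatment of the knockout will show how much of that uptake needs heparan sulfate. LC-MS/MS of tetrasaccharides from both genotypes, against labeled standards, will show which measured motifs survive. Their abundance still will not tell me how much lipase they carry.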